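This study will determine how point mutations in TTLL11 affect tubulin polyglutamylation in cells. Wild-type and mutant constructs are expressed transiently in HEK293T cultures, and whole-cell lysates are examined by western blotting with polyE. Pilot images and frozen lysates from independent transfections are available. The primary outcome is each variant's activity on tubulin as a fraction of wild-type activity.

PolyE detects glutamate chains regardless of which protein carries them. In these cells, TTLL11 modifies an unidentified substrate between α- and β-tubulin, and this band persists when microtubule binding is impaired. If it supplies a fraction f of wild-type signal and stays constant, pooling the bands makes a true activity r read as f + (1 − f)r. Negative controls cannot correct this, since the signal requires active TTLL11. We will therefore proceed as follows.

1. Each blot will include wild type, empty vector, catalytically dead E441G and binding-defective I594W, loaded within the linear range of a wild-type dilution series.
2. Gels will contain 10% acrylamide (74:1 acrylamide:bis), 375 mM Tris at pH 9 and 0.1% SDS of a tubulin-separating grade, such as Sigma L5750. They will run in 50 mM Tris, 384 mM glycine and 0.1% SDS, initially at 150 V for 80 minutes.
3. We will probe with polyE and locate both tubulins with their own antibodies on the same membrane. This is the decisive step, because the first polyE band below α may be the other substrate.
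4. We will box α, the middle band and β separately. Overlap will trigger a rerun with less protein or longer separation.
5. Because α is largely tyrosinated and poorly modified, R will be β polyE divided by total tubulin. Activity will be (R_mutant − R_empty)/(R_wild-type − R_empty), at comparable enzyme expression. The middle band will be reported separately.
6. I594W should lose tubulin signal and retain the middle band. If it resembles wild type, we will revisit the band assignments. This also tests the expected pattern, which rests on qualitative overexpression blots.
7. Loss of tubulin signal alone will suggest impaired microtubule recognition, while loss of all three bands will suggest impaired catalysis, folding or expression. Key findings will be confirmed with purified enzyme and microtubules.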